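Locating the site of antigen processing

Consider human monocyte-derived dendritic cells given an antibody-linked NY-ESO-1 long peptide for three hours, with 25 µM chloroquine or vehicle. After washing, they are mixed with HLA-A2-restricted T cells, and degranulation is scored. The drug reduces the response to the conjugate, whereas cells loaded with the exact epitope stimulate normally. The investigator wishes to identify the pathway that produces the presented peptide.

Answering "endosomal" could mistake a shortage of HLA-A2 for a processing block. Chloroquine can deplete surface HLA-A2, and excess epitope probably conceals this by saturating T cells. The evidence is sparse, so check your own cells. Stain HLA-A2 after each inhibitor under assay conditions, subtract background, and divide by the vehicle value. If staining drops, report only drug sensitivity. Assign pathways using proteasome and cathepsin S inhibitors that preserve HLA-A2 and viability. Do this both with and without simultaneous LPS, which can make the same antigen's presentation require proteasomes.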